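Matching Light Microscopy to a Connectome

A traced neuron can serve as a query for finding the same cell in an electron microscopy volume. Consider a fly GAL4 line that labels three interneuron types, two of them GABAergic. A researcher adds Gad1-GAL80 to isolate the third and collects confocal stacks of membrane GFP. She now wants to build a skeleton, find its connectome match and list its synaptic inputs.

Before building the skeleton, she must keep all three types as candidates. Expressing Gad1 does not guarantee silencing by Gad1-GAL80, because repression can fail throughout a cell group. A skeleton containing a neighbor's branches may match the wrong neuron and return the wrong inputs.

She should identify somata in counterstained brains, dismissing only types that visibly lack GFP. She then excludes any surviving neighbors' arbors, provided their anatomy is known and distinguishable, and omits inseparable overlaps. The remainder becomes her query once an independent, narrower driver confirms its branches and endpoints.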